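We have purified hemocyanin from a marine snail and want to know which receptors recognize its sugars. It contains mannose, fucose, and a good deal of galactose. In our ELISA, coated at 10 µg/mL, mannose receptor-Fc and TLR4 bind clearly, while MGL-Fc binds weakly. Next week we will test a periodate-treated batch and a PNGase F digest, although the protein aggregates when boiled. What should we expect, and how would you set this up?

Expect MGL binding to rise after periodate and change little after PNGase F. Both treatments should lower mannose receptor and TLR4 binding. Oxidized hemocyanin is no sugar-free blank: residues lacking vicinal diols, including 3-substituted galactose, survive and may become more accessible. The evidence covers few hemocyanins and does not prove unmasking, so titrate periodate against native and mock-treated protein.

For digestion, dissociate in 130 mM glycine and 2.5 mM EDTA at pH 8.6. Heat at 60 °C for 15 minutes, cool, and incubate with PNGase F for 24 hours at 37 °C. Restore calcium before the ELISA. Carry along a dissociated, undigested sample, since losing N-glycans can itself break up oligomers. O-glycans and N-glycans bearing core α1-3 fucose will stay attached.

Assess residual sugars with labeled lectins on plates, because crosslinked, oxidized hemocyanin may not enter gels.

To validate an MGL increase, confirm that other Fc-tagged receptors do not share it and that an oxidized nonbinding glycoprotein stays negative. It should survive aldehyde reduction and yield to EDTA or GalNAc. Neither treatment is complete, so persistent binding cannot establish recognition of the polypeptide.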